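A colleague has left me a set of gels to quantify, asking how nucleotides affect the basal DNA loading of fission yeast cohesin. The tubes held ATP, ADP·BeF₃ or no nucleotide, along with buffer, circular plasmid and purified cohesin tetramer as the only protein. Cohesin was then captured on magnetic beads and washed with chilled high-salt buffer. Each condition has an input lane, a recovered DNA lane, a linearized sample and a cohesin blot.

A DNA circle can survive cold salt inside any closed protein channel, whether or not that channel is cohesin's main ring. This matters when cohesin and its loader are stalled before hydrolysis, because they enclose DNA between the loader and Smc3. Linearization cannot tell that state from finished loading, and I would need an hour in high salt at 32°C to clear it.

The ADP·BeF₃ lane brings that to mind, but the tetramer was the only protein in these tubes. The loader forms one wall of the channel, so that intermediate cannot have assembled. I have no reason to request a repeat with a warm incubation.

I'll quantify as usual, expressing recovered plasmid as a fraction of input and comparing each nucleotide with the no-nucleotide sample. The blots will tell me whether capture was even, and release after cutting will tell me whether retention was topological. Cohesin alone loads inefficiently, so I'll take care over background subtraction for faint bands. The figure will be labeled as loader-independent topological loading.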